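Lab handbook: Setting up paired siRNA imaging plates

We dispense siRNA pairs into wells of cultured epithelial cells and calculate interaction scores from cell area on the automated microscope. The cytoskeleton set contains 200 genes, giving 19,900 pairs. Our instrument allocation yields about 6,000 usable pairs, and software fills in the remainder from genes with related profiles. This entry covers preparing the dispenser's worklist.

1. Choose 30 genes randomly and pair each with every other gene, using 30 × 170 + 435 = 5,535 pairs. With half or more unmeasured, this can outperform scattering, probably because matching profiles requires common partners. Scattering supplies only 200 × 0.3² = 18 here, against 30.
2. Spend the remainder on random pairs among the other 170 genes. Use these only to assess predictions, since accuracy may differ in that block.
3. Before dispensing, simulate both layouts repeatedly on a similar, densely measured map, because the benefit is inconsistent across labs.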